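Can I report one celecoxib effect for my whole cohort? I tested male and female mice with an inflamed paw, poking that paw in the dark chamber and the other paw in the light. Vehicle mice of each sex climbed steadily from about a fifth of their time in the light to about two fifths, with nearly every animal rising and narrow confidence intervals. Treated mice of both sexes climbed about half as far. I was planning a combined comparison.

Curves like these arise when mice give up their preferred darkness to escape an unpleasant touch. Combining sexes becomes misleading when one sex's controls never make that move, leaving the drug nothing to reduce. Your vehicle males and females both favored the dark and clearly shifted by similar amounts, so that concern does not apply. Their treatment responses also agree. Go ahead with the combined comparison of celecoxib and vehicle shifts, keep sex as a factor, and report the difference with its confidence interval.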